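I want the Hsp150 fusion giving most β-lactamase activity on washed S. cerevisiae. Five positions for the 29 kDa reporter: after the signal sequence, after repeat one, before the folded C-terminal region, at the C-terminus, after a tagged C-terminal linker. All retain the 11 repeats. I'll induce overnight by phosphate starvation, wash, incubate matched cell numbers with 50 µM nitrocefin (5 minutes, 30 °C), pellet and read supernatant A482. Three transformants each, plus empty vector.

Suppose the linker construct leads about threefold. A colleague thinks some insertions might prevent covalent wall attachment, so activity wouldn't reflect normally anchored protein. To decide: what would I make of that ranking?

Hsp150 attaches covalently to β-1,3-glucan through glutamines in its repeats. All five constructs keep all 11 repeats, so none has lost its anchoring sites, and an insertion would have to obstruct many of them at once to prevent attachment. Position could still affect folding, processing, retention or access to nitrocefin.

Would poorer anchoring mislead me? Fusion that fails to stay on the wall should mostly be lost in the medium and washes, lowering that construct's score. That is a real disadvantage for my purpose, and the assay properly counts it. The linkage would only be decisive if I were claiming an attachment mechanism, whereas my criterion is activity on washed cells, which I am measuring directly.

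Cell numbers are matched, empty vector gives the background, and three transformants show clonal variation. A consistent threefold lead is well beyond ordinary assay scatter, and plausibly reflects the linker giving the enzyme room to fold and reach substrate.

I would accept the ranking and take the tagged C-terminal linker construct forward.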